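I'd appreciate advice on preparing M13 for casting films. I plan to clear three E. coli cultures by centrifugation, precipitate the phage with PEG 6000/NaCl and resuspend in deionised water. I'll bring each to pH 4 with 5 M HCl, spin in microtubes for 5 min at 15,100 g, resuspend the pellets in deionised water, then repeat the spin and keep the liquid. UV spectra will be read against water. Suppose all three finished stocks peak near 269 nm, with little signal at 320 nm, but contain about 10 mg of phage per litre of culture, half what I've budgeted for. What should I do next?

M13 has an isoelectric point near pH 4.2, so at pH 4 the particles lose their mutual repulsion, clump and pellet in a short spin. They disperse again as the acidic liquid is replaced and the pH rises. Could acid damage instead have left half your phage in the discarded pellet? That would require extensive denaturation, yet M13 survives routine elution at pH 2.2. Minutes at pH 4, with the HCl mixed in promptly, are mild by comparison.

Your spectra fit well-dispersed phage, and 10 mg per litre corresponds to roughly 4 × 10¹¹ particles per mL of culture, an ordinary recovered yield. Getting it three times gives you a sound figure to plan around.

Keep the purification and double your culture volume, allowing about 100 mL per milligram needed, plus perhaps 20% spare. Use more flasks at the same fill level to maintain aeration. The three stocks you have can be pooled, adjusted to your casting concentration and used for the first films.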